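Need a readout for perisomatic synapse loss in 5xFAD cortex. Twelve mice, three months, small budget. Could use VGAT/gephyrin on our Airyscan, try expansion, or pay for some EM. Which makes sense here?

I'd use the Airyscan, adding a GABA-A receptor stain. It resolves perisomatic puncta well enough for a group comparison, and twelve mice is manageable in three months. Some real somatic synapses lack detectable gephyrin, so VGAT/gephyrin alone could mistake reduced gephyrin for synapse loss. Evidence on how many is mixed, so compare both markers in your pilot.

1. Perfuse with 4% PFA, post-fix for only 2 to 4 hours to preserve receptor and gephyrin staining, and cut at 40 µm. Pilot on spare tissue first.
2. Stain for VGAT, GABA-A receptor α1 and NeuN, adding methoxy-X04 for plaques. Swap α1 for gephyrin in a companion series. Use an IgG1-specific secondary for mouse IgG1 gephyrin to reduce endogenous IgG background, and balance genotypes across batches.
3. Image 15 to 20 layer 5 somata per mouse across three sections, using a 63x oil objective, roughly 40 nm pixels and 0.15 µm steps. Stay at a consistent, shallow depth.
4. Count apposed VGAT boutons and those with α1 facing the soma, per unit of soma surface, blind to genotype. Report the gephyrin-positive fraction separately. Record distance to the nearest plaque, since local loss can vanish in an overall average.
5. Analyse with mouse as the replicate, matching age and sex. Six per group will only reliably detect a large effect.

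Fourfold expansion is better if your pilot shows neighbouring puncta merging, but allow several weeks to establish it. EM is worth paying for if you need to show that synapses have physically disappeared, rather than lost their markers. To keep that option, put a small cortical slab from each mouse into glutaraldehyde-containing fixative on perfusion day.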